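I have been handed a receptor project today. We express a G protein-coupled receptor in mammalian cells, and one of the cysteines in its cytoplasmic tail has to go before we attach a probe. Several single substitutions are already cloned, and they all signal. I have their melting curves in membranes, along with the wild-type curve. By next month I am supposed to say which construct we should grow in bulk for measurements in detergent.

The usual move would be to purify only the best melters, but that order can reverse in detergent. A mutant lacking its palmitoylated cysteine can look untouched in membranes and decay quickly once purified, while a poor melter can end up nearly as stable as wild type. I could discard the very construct I need.

So I will purify a little of every functional mutant, plus wild type, into our final detergent with matched ligand and cholesteryl hemisuccinate. I will heat them near 40–42 °C, adjusting until wild type decays measurably, and chill timed aliquots. My ranking will come from A(t)/A(0), the background-subtracted G protein activation after heating divided by its starting value.

The melting curves cannot locate palmitate for me either. I need tandem mass spectrometry of wild-type and mutant digests, searching for 238.23 Da added to cysteine. I must skip reduction and alkylation, since reductants can cleave the thioester. I will keep the acylated residue and remove another.

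The evidence for reversal rests on one receptor, so my own comparison will have to tell me whether ours does it.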